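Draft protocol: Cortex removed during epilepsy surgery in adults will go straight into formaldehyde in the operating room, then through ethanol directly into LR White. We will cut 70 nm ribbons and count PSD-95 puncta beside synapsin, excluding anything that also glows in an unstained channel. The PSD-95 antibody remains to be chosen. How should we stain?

Comments: Lipofuscin is the usual worry in adult brain, but your unstained channel already deals with it.

A count based on one antibody also depends on its site staying readable. A mutant bacterial protein, for instance, can sit on the cell surface unstained, probably because its fold has changed. Similarly, the standard PSD-95 clone, K28/43, nearly fails in autopsy cortex and mimics synapse loss, while siblings such as K28/77 work. Whatever the mechanism, that failure goes with tissue collected after death. Yours comes from living patients and is fixed at once, and K28/43 labels such tissue well.

1. Use K28/43 with synapsin, at your normal working dilutions.
2. Image and align the serial sections, applying the planned exclusion.
3. Count puncta that span at least two sections beside synapsin.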